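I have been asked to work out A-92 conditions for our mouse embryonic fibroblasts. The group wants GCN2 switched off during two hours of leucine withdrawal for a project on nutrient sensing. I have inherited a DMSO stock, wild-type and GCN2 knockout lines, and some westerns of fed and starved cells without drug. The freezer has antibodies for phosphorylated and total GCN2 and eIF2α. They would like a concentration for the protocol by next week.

I should pick the lowest dose that prevents the starvation-induced rise in phospho-eIF2α (Ser51) without raising it in fed cells, and accept it even if phospho-GCN2 stays strong.

That last part will take discipline, because the kinase's own band looks so direct. But A-92 can block substrate phosphorylation while largely sparing autophosphorylation at Thr899, to use the human numbering. If I wait for that band to fade, I could discard a good stock or reach a dose that provokes eIF2α phosphorylation itself. A few times the useful dose may be enough to do that.

Here is my order of work.

1. I will set up DMSO and 1.25, 2.5, 5, 10 and 20 µM A-92, keeping the solvent constant. Each goes into both complete and leucine-free medium. Without the fed, drug-treated wells, I could not tell weak inhibition from stress caused by the compound.
2. I will harvest at two hours with the drug present throughout, as the project will.
3. I will blot for phospho-eIF2α, total eIF2α and tubulin. Phospho-GCN2 is an optional check that starvation activated the kinase.
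4. I will calculate R as phosphorylated over total eIF2α. The fraction remaining is (R starved with drug − R fed with DMSO) / (R starved with DMSO − R fed with DMSO).
5. I will take the first dose at which that fraction approaches zero and the fed partner does not exceed baseline. A rebound further up probably means I have left the useful range.
6. I will starve the knockouts alongside, expecting similar suppression and a similar phenotype. If other eIF2α kinases keep their signal above baseline, that level becomes my target.

The evidence for this mismatch is limited and differs between labs, and my dose range is borrowed from irradiated human cells. I will compare the two phosphorylation signals once to see whether our fibroblasts behave this way.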